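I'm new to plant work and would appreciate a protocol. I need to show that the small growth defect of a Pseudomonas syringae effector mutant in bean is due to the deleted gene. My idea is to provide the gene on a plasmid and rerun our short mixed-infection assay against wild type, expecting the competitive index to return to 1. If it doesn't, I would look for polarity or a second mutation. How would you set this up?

The most important change is to run the assay for two weeks. Plasmid rescue of subtle effector mutants in bean leaves develops later than the defect: there is none to see at day 4, at most some at day 7, and much or all of the deficit is gone by day 14. This is established for particular phaseolicola mutants with a medium-copy vector, so plan for it even though your timing could differ. A short assay alone gives you no grounds to blame polarity or another mutation.

1. Build the construct with the gene's native promoter and ribosome-binding site. Do not use a strong overexpression plasmid, as these hold back even wild type in leaves.

2. Prepare an empty-vector version of the mutant alongside the complemented one.

3. Combine each with an equal number of wild-type cells, at 5×10^4 cfu/ml in 10 mM MgCl2. Plate each combination to establish its input ratio.

4. Infiltrate 200 µl per leaf, providing three replicates per combination for each of days 4, 7 and 14.

5. At every harvest, homogenize five 10-mm discs in 1 ml of 10 mM MgCl2. Spread dilutions with and without the antibiotic that selects the mutant, and obtain wild-type numbers by difference.

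6. Divide the output mutant-to-wild-type ratio by the input ratio to get the index. Then repeat the whole experiment.

7. Use the early samples to document the defect and the late ones to assess rescue. Don't make an index of 1 your criterion, because an uncomplemented mutant can also get there late. If both strains do, that harvest is uninformative. If both remain low at the plateau, it is time to test the construct's cost and try single-copy complementation.

Set aside the additional 7 to 10 days now, and report complementation when the strain with the gene has a significantly higher late index than the strain with empty vector.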